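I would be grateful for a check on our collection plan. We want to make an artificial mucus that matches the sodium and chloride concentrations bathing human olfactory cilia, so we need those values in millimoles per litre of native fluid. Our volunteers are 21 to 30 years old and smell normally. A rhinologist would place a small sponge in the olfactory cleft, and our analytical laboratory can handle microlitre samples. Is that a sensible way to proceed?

Yes, the sponge suits this job. I would steer you away from it if you were measuring the Bowman's gland protein LCN15 relative to total protein. In volunteers like yours, a small head-down saline lavage gives around ten times more on that measure, even though sponge fluid is far richer in protein.

You need concentrations in native fluid, however. Saline would swamp the very ions you want to measure, and it would dilute the mucus by an unknown amount. Undiluted collection is what a sponge is good for, so proceed as follows.

1. Check your materials first. Soak unused sponges in ultrapure water and analyse it for sodium and chloride. Pass a known salt solution through other sponges to confirm that its concentrations come back unchanged.

2. Avoid saline rinses and nasal sprays before sampling, as these would add liquid or ions to the surface.

3. Have the rhinologist place a dry sponge in the cleft under direct view. Leave it for a fixed time, such as 10 minutes, in every volunteer.

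4. Transfer it straight to a capped tube, because evaporation quickly concentrates a small sample.

5. Spin the fluid out through a perforated insert into a clean tube, without adding elution buffer. Set aside visibly bloody samples, and freeze the rest tightly sealed if they cannot be analysed that day.

6. Dilute a measured volume with ultrapure water to bring it within your instrument's calibration range. Run standards and the sponge blanks alongside it.

7. Multiply each blank-corrected reading by that known dilution factor and report it in millimoles per litre. There is no need to divide by total protein.

Book the rhinologist and go ahead with cleft sponges.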